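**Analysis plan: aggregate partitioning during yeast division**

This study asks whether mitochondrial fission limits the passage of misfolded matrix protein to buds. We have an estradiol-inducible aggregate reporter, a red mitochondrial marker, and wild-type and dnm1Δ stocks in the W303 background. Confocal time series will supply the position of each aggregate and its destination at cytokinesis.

**Primary contrast.** We will compare wild type with dnm1Δ fzo1Δ, which stays tubular without fission. The single deletion is unsuitable because unopposed fusion creates nets that concentrate aggregates, potentially cancelling or inverting the defect. Volume adjustment cannot correct such uneven loading, so dnm1Δ will serve only as a morphology control.

**Secondary contrast.** We will use dnm1Δ mgm1Δ, believed to have a discontinuous matrix, to examine residual clustering within tubules.

**Strain checks.** Fusion genes will be deleted after DNM1 to avoid mitochondrial DNA loss, and the reporter will go in last. Imaging every ten seconds must confirm tubules and absent fission.

**Outcomes.** Following a 90-minute induction, we will count aggregates for at least another 90 minutes. The main outcome is the proportion of buds receiving any aggregate among 250 cells per strain, reported overall and by starting count.

**Interpretation.** Delayed clustering together with increased transmission in the tubular mutants will count as support for remodeling. We will not attribute it to fission alone, because fusion is also absent and Mgm1 additionally shapes cristae.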